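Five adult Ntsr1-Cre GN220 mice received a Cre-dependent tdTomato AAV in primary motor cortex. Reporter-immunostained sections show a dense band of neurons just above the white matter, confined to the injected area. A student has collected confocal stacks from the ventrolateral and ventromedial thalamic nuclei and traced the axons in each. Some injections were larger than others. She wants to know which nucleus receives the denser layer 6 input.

Compare the two nuclei as a ratio within each mouse, because this removes much of the effect of injection size.

To see why, let N be the number of labeled neurons and a the average axon length each contributes per unit volume of a target. A stack of volume V contains a length of roughly L = N × a × V. Density is therefore D = L/V = N × a. Both nuclei share the same N, so dividing ventrolateral density by ventromedial density cancels it.

Calling this a layer 6 ratio requires that the line label layer 6. That becomes doubtful in medial prefrontal cortex, where labs variously find accumbens-projecting layer 5a cells or mainly layer 6 corticothalamic cells. Anyone injecting there should check their founder line, the layers and both targets.

These injections are in primary motor cortex, where Ntsr1-Cre labels layer 6 corticothalamic neurons, as the deep band reflects. The student can use her existing stacks, calculate five ratios and summarize them across mice. Values consistently above one indicate denser ventrolateral input.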